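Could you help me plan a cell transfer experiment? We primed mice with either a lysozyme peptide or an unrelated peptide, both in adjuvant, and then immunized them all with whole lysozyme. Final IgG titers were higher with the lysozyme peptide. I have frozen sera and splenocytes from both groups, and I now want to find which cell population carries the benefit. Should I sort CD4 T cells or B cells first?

Before sorting anything, establish that there is a benefit to transfer. Unrelated peptides can lower subsequent titers roughly threefold, even without homology or a detectable response to priming, so you could be studying the wrong donors. Nobody knows how common this is.

Repeat both groups alongside mice primed with adjuvant only, keeping the lysozyme course identical. Compare log10 titers using ANOVA and Tukey intervals. If the lysozyme peptide beats both groups, proceed to transfers. If it matches adjuvant alone and the unrelated group is lower, investigate suppression instead. Resolve wide intervals before choosing.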